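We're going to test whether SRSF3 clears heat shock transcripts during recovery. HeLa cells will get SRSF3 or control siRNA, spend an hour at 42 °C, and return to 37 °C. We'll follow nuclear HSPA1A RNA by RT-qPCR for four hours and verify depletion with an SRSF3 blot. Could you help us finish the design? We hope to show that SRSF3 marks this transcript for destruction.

Nuclear RNA levels during recovery reflect continuing transcription, export and decay, and decay depends on the machinery available. In HeLa cells, SRSF3 siRNA also depletes the exosome adaptor NEXT. Slower clearance could thus reflect lost targeting or lost machinery, even if SRSF3 binds HSPA1A. What NEXT loss does to endogenous mRNAs in this setting is still unknown, so build in a check.

Probe your knockdown blot for all three NEXT proteins, RBM7, ZCCHC8 and MTR4, using equal loading, tubulin and diluted control lysate. Measure the NEXT substrate proEXT1 in nuclear RNA, and add a knockdown of the exosome subunit RRP40. If that raises proEXT1, while SRSF3 siRNA alters neither proEXT1 nor the proteins, read your time course normally.

If not, a first approach worth trying is to compare decay of HSPA1A constructs with intact and mutated SRSF3 sites in undepleted cells. Sample the cytoplasm too, because SRSF3 helps some intronless mRNAs leave the nucleus. Present both routes as open until an experiment with NEXT intact distinguishes them.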